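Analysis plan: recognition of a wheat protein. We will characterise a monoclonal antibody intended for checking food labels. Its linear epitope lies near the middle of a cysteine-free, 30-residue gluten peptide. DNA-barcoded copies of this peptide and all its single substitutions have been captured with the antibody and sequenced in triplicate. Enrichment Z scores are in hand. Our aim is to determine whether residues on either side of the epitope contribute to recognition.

We expect an introduced cysteine to reduce enrichment at any position, with no avidity benefit from dimers. Because support for this comes from few antibodies, we will measure the penalty as the median ratio of flanking cysteine-variant Z to wild-type Z. Other flanking substitutions may move scores substantially up or down, without a trend by amino acid, and their spread will define the effect of context. Treating every decrease as a contact would overextend the epitope. We will therefore designate a residue critical only where most replacements eliminate binding.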